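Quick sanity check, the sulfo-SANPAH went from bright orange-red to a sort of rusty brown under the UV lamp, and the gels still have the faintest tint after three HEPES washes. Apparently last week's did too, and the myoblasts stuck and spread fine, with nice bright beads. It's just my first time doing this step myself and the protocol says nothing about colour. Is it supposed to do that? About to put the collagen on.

Yes, it's supposed to do that, so go ahead with the collagen. Sulfo-SANPAH darkens from orange-red to rusty brown as UV activates it, and a faint tint after washing is normal because some is now bound to the gel. If the last wash was essentially colourless, you've rinsed enough.

Get the collagen on promptly, since the group that binds protein hydrolyses in water. Use the same concentration and buffer as last week, cover the whole surface, and keep the gels from drying during the incubation. It's worth adding the colour change to the protocol afterwards for the next person.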